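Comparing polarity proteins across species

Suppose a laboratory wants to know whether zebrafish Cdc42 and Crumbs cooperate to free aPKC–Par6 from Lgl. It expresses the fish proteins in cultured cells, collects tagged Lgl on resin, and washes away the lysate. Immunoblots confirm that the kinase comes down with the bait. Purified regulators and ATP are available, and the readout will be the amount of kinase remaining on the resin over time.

A regulator can be detected only if the sample still has to pass through the step it regulates. Here that step is probably ADP release from stalled aPKC. Isolation leaves most complexes behaving as empty, so ATP alone can discharge the bulk of them in minutes and conceal cooperation.

The product state is therefore rebuilt first. Resin is equilibrated at 16 °C with 10 µM ADP in 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl2, provisionally for 10–15 minutes without washout. After a zero sample, it receives 1.4 µM constitutively active Cdc42, 100 µM GTPγS and 100 µM Crumbs peptide, then immediately 100 µM ATP. Aliquots are separated and washed at intervals over 15 minutes.

Normalized kinase-to-bait ratios are fitted to F(t) = P + (1 − P)exp(−kt), where P is the residual fraction. Cooperation is judged by comparing k(1 − P) for both regulators, each singly, and ATP alone.

Transfer to another species is an assumption, and loading helps only where ADP departure is regulated and rate-limiting. Check that it suppresses release by ATP alone and that regulators reverse the suppression.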